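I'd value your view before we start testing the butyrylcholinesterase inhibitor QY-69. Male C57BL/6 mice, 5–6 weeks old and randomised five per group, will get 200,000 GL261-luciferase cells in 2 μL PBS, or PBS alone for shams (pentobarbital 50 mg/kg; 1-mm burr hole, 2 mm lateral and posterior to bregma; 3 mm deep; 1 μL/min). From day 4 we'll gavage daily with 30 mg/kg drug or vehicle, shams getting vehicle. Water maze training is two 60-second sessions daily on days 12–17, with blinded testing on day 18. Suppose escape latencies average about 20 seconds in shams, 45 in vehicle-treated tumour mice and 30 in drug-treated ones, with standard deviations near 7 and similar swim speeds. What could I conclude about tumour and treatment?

Let's put the gaps on the board first. Tumour adds 25 seconds and treatment recovers 15, about 60%. Each difference has a standard error near 4.4 seconds, giving a rough 95% interval of 5–25 seconds for the drug benefit.

Could we just be measuring sickness or weakness? Slower swimming would have to roughly halve speed to explain the tumour effect, and speeds are similar. Shams also share the surgery and gavage.

What about vision? Our needle crosses dorsal hippocampus and probably ends near the visual thalamus. The injection is unilateral, though, and mice with one working visual pathway can generally use large room cues, so vision alone is unlikely to double latency. A visible-platform trial would check this.

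Then we ask how the drug helps. Raising acetylcholine could improve performance at unchanged tumour size, but slowing tumour growth could too. Either is a real benefit, and luciferase imaging would help separate them.

We could conclude that the tumour impairs water maze performance, most likely through spatial learning and memory, and that QY-69 partly relieves this impairment. These latencies alone would not establish an antitumour effect, action through butyrylcholinesterase, or a benefit specific to tumour-bearing mice.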